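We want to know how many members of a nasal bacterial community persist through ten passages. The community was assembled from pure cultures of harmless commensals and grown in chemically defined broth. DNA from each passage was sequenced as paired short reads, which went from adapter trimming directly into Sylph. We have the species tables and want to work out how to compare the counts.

Most people would count species at equal depth, and that is right here. A species with read fraction p among N reads supplies Np reads. If host filtering removes a fraction f of these, Np(1 − f) remain, so scarce species can slip below detection. This is one possible reason why very-sensitive-local, unpaired Bowtie2 filtering can cut richness by two-thirds in host-rich samples. These cultures have no host and no host filter, so f = 0. Subsample to a common N, profile identically, and compare the counts across passages.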